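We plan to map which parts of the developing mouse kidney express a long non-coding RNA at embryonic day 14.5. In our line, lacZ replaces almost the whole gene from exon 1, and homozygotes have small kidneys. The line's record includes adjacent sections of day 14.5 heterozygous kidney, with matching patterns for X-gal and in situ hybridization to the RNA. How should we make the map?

Blue stain forms where an allele makes active beta-galactosidase, so it maps an RNA only if enzyme and RNA appear in the same places. They can part company even in a good knockout. At mouse Hotair, a 2.3 kb replacement from exon 1 gives the phenotype but fails to report expression. Our exact allele, however, already matches the endogenous RNA in the tissue and at the stage we need, so ordinary staining is the right approach.

1. Cross carriers to wild-type mice and collect kidneys at day 14.5, the stage that the record covers.
2. Use heterozygotes for the map, because the small homozygous kidneys could distort the anatomy.
3. Fix, section and stain as in the line's record, so that the patterns are comparable.
4. Process wild-type littermates in the same batch to reveal background enzyme activity.
5. Score each structure in several embryos, so that a damaged section isn't mistaken for a negative one.

Keep the line as it is, and draw the expression map from its staining.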